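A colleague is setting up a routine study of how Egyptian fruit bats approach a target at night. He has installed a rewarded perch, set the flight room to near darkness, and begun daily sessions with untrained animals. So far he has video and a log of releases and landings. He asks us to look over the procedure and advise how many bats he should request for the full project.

Turn the lights up to about 28 lx for initial training before requesting any more animals. Using test conditions throughout seems natural for a nocturnal echolocator, but newcomers may never become reliable within the time allotted, although experienced bats manage well in the same gloom. They probably need a good view to memorize the room. Additional bats would face the same obstacle.

Leave the perch in its final, marked place and let the animals discover its food, with inaccessible food elsewhere as an odor control. Then vary the release sites, resting bats for three minutes after landings, until each scores 80% on two successive days. Now restore the test lighting, keep the layout, and require that score again before testing. Credit landings that take several approaches, and tally direct ones separately.

This recommendation has only a small evidence base, so use the log to see how many bats qualify before settling numbers. It suits your question about approach behavior, but would defeat a study of learning without vision.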